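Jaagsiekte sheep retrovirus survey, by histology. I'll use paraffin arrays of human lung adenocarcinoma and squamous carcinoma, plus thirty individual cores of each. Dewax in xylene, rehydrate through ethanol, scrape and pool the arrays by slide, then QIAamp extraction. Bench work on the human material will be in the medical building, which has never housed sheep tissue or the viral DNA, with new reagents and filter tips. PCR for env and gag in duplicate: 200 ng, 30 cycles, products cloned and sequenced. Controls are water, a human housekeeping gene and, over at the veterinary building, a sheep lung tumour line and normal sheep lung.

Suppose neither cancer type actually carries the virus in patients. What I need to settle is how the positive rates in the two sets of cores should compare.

Let's start with what this PCR was built for: sheep tumour material with plenty of provirus and reasonably intact DNA. It relies on templates long enough to span the primers, and on any target having come from the tissue itself.

Our paraffin cores only partly meet the first condition. Formalin fragments and cross-links DNA, and a small core may not yield 200 ng. We therefore want short viral amplicons and a housekeeping product at least as long. But damage costs us sensitivity, and if neither cancer carries the virus, there are no true positives to lose. It cannot open a gap between the groups.

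For the second condition, stray sheep DNA is the serious candidate. Every sheep cell carries a couple of dozen related endogenous proviruses, so even healthy sheep material can amplify with some primers. To mislead us, though, it needs a route into the human samples, and to favour one cancer it must reach that set preferentially. We have a building that has never housed sheep tissue or viral DNA, new reagents, filter tips and sheep controls kept elsewhere. Thirty cycles without nesting is also relatively insensitive to a few stray molecules. Water blanks would miss contamination acquired when the blocks were cut, but nothing here suggests that they shared equipment with sheep tissue. With sheep amplicons and clones also kept away, that risk is small.

Could the primers pick up human endogenous retroviral sequences? They might give an occasional band, but those sequences are distant enough that our cloning and sequencing would identify them, and we would not score them as positive.

We should therefore expect the same sequence-confirmed positive rate in both sets, most likely zero of thirty adenocarcinomas and zero of thirty squamous carcinomas. The pooled arrays should also be negative, while the human housekeeping gene and the sheep tumour control amplify.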